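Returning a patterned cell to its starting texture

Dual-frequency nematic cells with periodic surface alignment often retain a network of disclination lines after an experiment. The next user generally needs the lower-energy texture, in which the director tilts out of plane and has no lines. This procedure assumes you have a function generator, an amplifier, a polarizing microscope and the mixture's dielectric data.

1. Look up the crossover, where the dielectric anisotropy vanishes, at your working temperature. It rises with warming, so choose a frequency range with room on both sides.
2. Sweep downward through it at constant, moderate voltage over tens of seconds. For a 1.7 kHz crossover, use 5 kHz to 1 kHz at 8 Vrms. This is the essential step, because strong director fluctuations near crossover disrupt the network. Simply standing the director up at low frequency can leave enough structure for the grid to regrow, even at higher voltage.
3. Watch the lines break. If some persist, go slower or raise the amplitude slightly, remembering that dielectric heating shifts the crossover.
4. Hold below crossover until the cell is mostly vertical and without lines, then switch off to let it relax.
5. Examine it at zero field, removing the polarizers too, since they can conceal fine lines. A few domain boundaries are acceptable, but periodic patches mean failure.
6. Repeat over several cycles, because failure rates and the best sweep speed are not established.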